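A light-driven enzyme that makes cAMP is meant to tell us where in a cell that messenger acts. You put it in cilia, with a cytosolic version as the control. Yet in forebrain organoids, prolonged activation of either changes cell fate, possibly because sustained production overruns the boundary between compartments.

Now consider tracking RNA with fluorescent, non-cutting Cas9. Each molecule needs a guide RNA to find its target. Express the protein strongly from one gene, supply just one guide gene, and you may see only background, probably because much of it goes unloaded. In both experiments, oversupply appears to bury a selective effect.

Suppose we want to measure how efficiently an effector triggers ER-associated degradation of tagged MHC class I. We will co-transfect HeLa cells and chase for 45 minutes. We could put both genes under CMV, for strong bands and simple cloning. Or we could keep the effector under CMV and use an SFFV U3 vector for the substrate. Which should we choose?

Think of the substrate as the cAMP or the Cas9, the thing we supply. The limited resource, like the boundary or the guide, is the cell's capacity to ubiquitinate and extract it. Exceed that, and a good effector will look feeble. These cases share only a pattern, so we also need a fact about HeLa cells: CMV-driven MHC class I can bind its effector and remain largely stable, probably through saturation, whereas the weaker SFFV U3 promoter lets degradation show.

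So take the second design. Extra guide helps Cas9, but extra effector cannot enlarge the cell's machinery. Fix the substrate level first, trying 50 to 500 ng per well in six-well plates with total DNA constant. Choose the lowest dose you can measure well, confirm that the surviving fraction has reached a plateau, and then titrate the effector.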